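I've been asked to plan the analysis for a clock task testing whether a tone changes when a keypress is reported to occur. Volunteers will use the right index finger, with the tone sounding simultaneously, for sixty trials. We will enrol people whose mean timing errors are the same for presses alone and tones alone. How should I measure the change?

Any average would pool trials that might be of two kinds, and pooled signals can misrepresent their sources. In the cochlea, hair cell currents that are out of step sum to almost nothing at an electrode.

My candidate for a second kind is a trial on which someone times the tone by mistake. With a delayed tone, such slips imitate perceptual binding, and I'd have to compare false-report, null and causal-inference fits for each person.

But slips move the mean only if the two events' reports are centred in different places. The displacement is the slip rate times the sum of the delay and the difference in baseline errors. Here both terms are zero, so swapping events leaves the expected mean where it was. I'll subtract each person's press-alone mean from their press-with-tone mean, and report the group shift with its confidence interval.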